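Nitrite can keep rising in a culture of ammonia-oxidising archaea that has stopped growing. Given more ammonium but no more pyruvate, the cells stall, probably because pyruvate is spent removing their peroxide.

Retinal pigment cells can also run short unseen. Moved into clear, fuel-free buffer for fluorescence readings, they show no nitric oxide response to red light, although they respond with pyruvate present. In both cases, a recipe changed for one purpose leaves another need unmet.

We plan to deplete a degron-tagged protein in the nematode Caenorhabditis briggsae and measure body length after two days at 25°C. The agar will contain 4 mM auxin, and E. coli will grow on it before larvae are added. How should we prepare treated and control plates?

Here too, a medium altered for one purpose has a second job, and an unnoticed shortage would hold performance down.

| System | Change | Possible shortage |
|---|---|---|
| Archaea | More ammonium | Pyruvate |
| Retinal cells | Clear buffer | Fuel |
| Worms | Added auxin | Bacteria |

Underfeeding could therefore pass for a depletion phenotype. Unlike pyruvate, though, this supply has to grow. On C. elegans plates at 4 mM, ethanol-dissolved natural auxin (IAA) and naphthaleneacetic acid (NAA) both give poorer lawns than NAA's water-dissolved potassium salt, K-NAA. The evidence is qualitative, the cause unknown, and stunting of C. briggsae only a suspicion.

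Treat form and solvent as variables, even with the same active ion. Add 16 mL of 250 mM stock per litre, and compare identically seeded plain, solvent-only and auxin plates. If lawns differ, supply equal amounts of concentrated bacteria. Because phenotypes can differ and neither auxin is consistently better, pilot aqueous K-NAA and IAA on body length, with solvent and untagged controls.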